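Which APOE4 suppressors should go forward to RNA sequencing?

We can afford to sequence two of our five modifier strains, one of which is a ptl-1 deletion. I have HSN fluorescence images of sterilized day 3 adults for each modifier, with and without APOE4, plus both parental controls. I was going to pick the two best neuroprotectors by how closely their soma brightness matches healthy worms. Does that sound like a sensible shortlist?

In young APOE4 adults, the shape of the HSN proximal axon tracks egg-laying failure, whereas soma brightness also responds to harmless influences. Deleting ptl-1 dims the reporter by itself, so your ranking could reject a real suppressor.

Rescore the images between soma and vulval muscles, ideally for 80–100 animals per genotype. Pass axons that descend directly or travel forward before one ventral turn. Fail those with a surplus right-angle bend, an odd 45° segment or a forward-pointing hook, however continuous they are. Calculate failed over scored, and test each combination against APOE4 alone by chi-squared.

Give blebbed, beaded or missing structures their own blinded column, because they sometimes track dysfunction too. Apparent cell loss needs confirmation without fluorescence, for example by DIC.

Sequence modifiers that lower both the abnormal fraction and bagging in unsterilized siblings, while staying near control without APOE4. Look at L4 and day 1 animals too, as early bends or displaced somas would suggest a developmental effect. The shape evidence is qualitative and from a single group, so every new modifier needs that behavioral check.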